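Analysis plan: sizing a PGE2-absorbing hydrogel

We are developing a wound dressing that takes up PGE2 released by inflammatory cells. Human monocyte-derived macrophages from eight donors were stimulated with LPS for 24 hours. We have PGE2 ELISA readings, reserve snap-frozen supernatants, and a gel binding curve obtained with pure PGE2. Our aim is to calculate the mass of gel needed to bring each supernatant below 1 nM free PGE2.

The calculation depends on the absolute starting concentration, which we will obtain by liquid chromatography with tandem mass spectrometry (LC-MS/MS). ELISA can exaggerate PGE2 in activated macrophage medium, probably through recognition of other cyclooxygenase products, and would then overstate the gel required.

Each reserve sample will receive 2.5 ng/mL PGE2-d4 before extraction to account for losses. Authentic standards must demonstrate chromatographic resolution of PGE2 from PGD2, and medium blanks and known spikes will accompany the batch. Calibrated PGE2/PGE2-d4 area ratios will give nanograms, which we will divide by sample volume.

Gel mass will equal V × (C − 0.35)/q. Here V is volume in mL, C is the LC-MS/MS concentration in ng/mL, 0.35 ng/mL is the 1 nM target, and q is nanograms bound per milligram of gel at that target.

Since laboratories do not consistently observe this bias, we will report the ELISA to LC-MS/MS ratio for every donor. The kit will supply starting concentrations for later, identically treated cultures only if those ratios lie near one.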